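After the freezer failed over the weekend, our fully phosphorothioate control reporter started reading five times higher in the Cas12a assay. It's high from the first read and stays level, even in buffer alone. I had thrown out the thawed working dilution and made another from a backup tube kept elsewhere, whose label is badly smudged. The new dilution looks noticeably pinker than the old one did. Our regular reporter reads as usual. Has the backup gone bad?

Probably not. My best bet is that the backup is a more concentrated stock than you assumed, for example 100 µM rather than 20 µM. A pinker solution suggests more dye and quencher, and because quenching is never complete, five times as much intact reporter gives about five times the background. The flat signal in buffer argues against ongoing cleavage, and your regular reporter largely clears the buffer and reader.

The quickest check is a full absorbance spectrum on a NanoDrop. Calculate the concentration from A260 using the extinction coefficient on the supplier's sheet, including the labels, and compare the visible peaks with those expected for your dye and quencher.

- If the concentration is about fivefold high and the peaks are in proportion, simply dilute to the measured value. The baseline should return to normal.
- If a peak is missing or in the wrong place, the tube may hold another oligo, such as an unquenched standard. Check it against your order records and replace it if it doesn't match.
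- If both concentration and spectrum look right, earlier degradation or free dye becomes more likely, although neither explains the colour well. Run a 20% denaturing gel and scan it unstained for extra fluorescent bands.

Before returning it to use, run the corrected dilution in buffer alone, with Cas12a and guide but no target, and with activated Cas12a. Use your usual gain and include the regular reporter as a positive control. The phosphorothioate wells should match their old traces while the regular reporter rises with target. A slow, target-dependent rise in the control needn't mean a bad tube, since activated LbCas12a can cut even fully phosphorothioate DNA. This may not happen in every assay, so check against your no-target wells. Avoid just diluting until the baseline looks familiar, since that could hide a poorly quenched reporter. A DNase test won't settle it either, because this backbone slows digestion.

If the identity remains doubtful, reorder, as a control is only useful when you know what it is. Otherwise, relabel it with the measured concentration and split aliquots between two freezers.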